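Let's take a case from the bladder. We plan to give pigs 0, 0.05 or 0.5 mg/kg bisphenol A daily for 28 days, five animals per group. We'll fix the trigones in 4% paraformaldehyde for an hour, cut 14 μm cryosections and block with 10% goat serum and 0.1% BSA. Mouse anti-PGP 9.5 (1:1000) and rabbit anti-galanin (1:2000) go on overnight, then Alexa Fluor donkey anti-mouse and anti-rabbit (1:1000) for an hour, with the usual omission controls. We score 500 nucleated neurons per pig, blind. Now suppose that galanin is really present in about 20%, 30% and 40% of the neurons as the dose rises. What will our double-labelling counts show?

We should find galanin in about 20%, 30% and 40% of PGP 9.5-positive neurons, or roughly 100, 150 and 200 of the 500 scored per pig.

PGP 9.5 marks the neurons, and because the primaries come from mouse and rabbit, the two secondaries report them separately. We might wonder whether off-target binding could add false positives. To distort these counts, it would have to light up neuronal cell bodies strongly enough to pass for galanin. We have blocked with serum and BSA and diluted the antibodies well, and the omission controls would expose secondary binding or autofluorescence. Goat serum is fine with donkey secondaries, since neither is directed against goat IgG. Omission does not test the primary's specificity, but we have no particular reason to suspect it, and a modest background would be shared across doses and scored blind.

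Counting 500 neurons gives a sampling error of roughly two percentage points per pig, on top of variation between animals. With five pigs per group, we should see a clear rise of about ten points at each dose step.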